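Capping cysteine with N-ethylmaleimide is meant to preserve the free amino acid for mass spectrometry. Yet as the reagent uses up free cysteine, more emerges from a reversible complex with pyruvate and is capped as well. The result includes stored cysteine and reads too high.

Microbiologists estimate bacterial polysaccharide from how much Congo red leaves solution. The antibiotic gentamicin can also bring the dye down, and that loss is scored as polysaccharide. Each method gives one substance credit for another's contribution.

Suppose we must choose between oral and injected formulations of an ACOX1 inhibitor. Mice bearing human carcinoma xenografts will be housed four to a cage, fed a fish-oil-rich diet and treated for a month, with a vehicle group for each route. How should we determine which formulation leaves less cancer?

Tumor bulk invites the same misattribution, because anything occupying space adds to it. Fluid and dead tissue inflate the estimate of cancer as stored cysteine and precipitated dye inflate theirs, so the stronger formulation might appear no better. Those assays can omit the troublesome reagent, but here the treatment itself is under test.

With fish oil, ACOX1 inhibition can reduce cancer cells while size holds up, probably owing to fluid, necrosis and perhaps stroma. Rank the formulations by viable burden, leaving size secondary. Cut at least three evenly spaced, complete sections from each drained, weighed tumor. Divide the area of intact, non-necrotic, pan-keratin-positive cells by total tissue area, multiply by drained weight, and compare each formulation with its own vehicle.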